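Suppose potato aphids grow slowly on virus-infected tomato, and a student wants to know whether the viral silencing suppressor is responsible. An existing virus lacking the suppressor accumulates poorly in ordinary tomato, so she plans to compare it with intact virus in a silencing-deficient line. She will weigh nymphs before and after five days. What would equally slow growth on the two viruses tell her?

Start from the measurement: relative growth rate = (ln final weight − ln initial weight)/days.

Assume, as a simplification, that this rate equals intake per unit weight multiplied by conversion efficiency. Halving either factor then gives the same rate, so equal growth cannot establish equal causes.

Intake therefore needs its own measure. Use phloem ingestion time from 12-hour electrical penetration graphs, with about 15 adults per treatment. Lasting harm needs another, so transfer the weighed nymphs to healthy normal plants and compare their growth with that of transferred mock controls.

Her design also assumes that changing the host leaves the mechanism alone. That fails for Myzus persicae on Arabidopsis with cucumber mosaic virus Fny. Both viruses slow growth in the silencing mutant, but only the deletion virus reproduces the deterrence of normal infection. This is reason to check tomato.

It follows that she should run mock, intact and deletion treatments in both tomato lines together, verify titers, and judge growth, feeding and recovery against intact virus in ordinary tomato.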